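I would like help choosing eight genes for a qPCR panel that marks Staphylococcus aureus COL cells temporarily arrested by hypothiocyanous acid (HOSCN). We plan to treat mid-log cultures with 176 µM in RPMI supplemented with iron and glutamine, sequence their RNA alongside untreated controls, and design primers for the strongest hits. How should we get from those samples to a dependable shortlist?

An HOSCN-treated culture is not necessarily an arrested one, because the effect on growth depends on the medium. COL shows no notable delay in supplemented RPMI even at 250 µM. In LB, about 135–250 µM stops it for one to two hours, after which it grows normally. The cause is unknown. Your RPMI samples might well yield responsive genes, but they would come from growing cells, and no ranking procedure could repair that. The most valuable change is therefore to collect the discovery samples in LB.

1. Make fresh HOSCN with lactoperoxidase and filter off the enzyme. Determine its strength by bleaching of 2-nitro-5-thiobenzoate, using molarity = ΔA412 × dilution factor / (2 × 14,150) for a 1 cm path.

2. Raise three independent LB cultures to an OD540 of 0.5. Split each between 176 µM HOSCN and an equal volume of buffer.

3. Collect RNA after 30 minutes. This dose and time work for profiling, although they have not been shown to be the best.

4. Monitor what remains of each culture for about four hours, to document both arrest and recovery.

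5. Before paying for libraries, confirm that viable counts at harvest are at least as high as before treatment. Otherwise your markers could partly reflect killing. Also check the HOSCN reductase gene, merA, which should rise roughly 30-fold on a Northern blot.

6. Sequence, and analyse treated and control samples as pairs. Expect merA to rise around 100-fold. Rank the other genes by the size and consistency of their change, keeping those abundant enough to measure by qPCR.

7. Test the primers on independent LB cultures with growth readings alongside, since a gene induced during arrest may also respond to exposure without arrest.

Build the panel from the verified LB samples, with merA as the positive control for the HOSCN response and the seven most reproducible other genes as candidate markers.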